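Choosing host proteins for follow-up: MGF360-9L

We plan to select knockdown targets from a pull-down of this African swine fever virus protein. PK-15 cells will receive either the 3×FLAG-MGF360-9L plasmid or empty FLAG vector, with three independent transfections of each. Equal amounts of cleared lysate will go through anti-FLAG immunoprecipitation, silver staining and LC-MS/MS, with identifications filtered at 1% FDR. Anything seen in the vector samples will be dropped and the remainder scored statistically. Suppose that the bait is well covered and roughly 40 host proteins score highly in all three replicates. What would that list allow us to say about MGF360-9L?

Affinity purification works best with a soluble bait that folds normally when tagged and meets its usual partners in the chosen cells. MGF360-9L is an intracellular protein made by host ribosomes, so expression in pig cells is a reasonable setting. Good coverage would confirm its recovery, although not its folding.

The tag could contribute binders or alter a binding surface. However, 3×FLAG is small and hydrophilic, and proteins that bind the antibody or beads should largely appear in the vector samples. That control imperfectly represents the tag itself, because the short peptide may barely accumulate. The acidic tag might therefore attract a few basic proteins, but overturning the list would require it to account for much of the 40, which nothing here suggests. A masked site would mainly cause missed partners.

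The cellular setting matters somewhat more. PK-15 cells are kidney epithelial cells, whereas the virus chiefly infects macrophages. Macrophage-specific or infection-dependent partners may be missed, and overexpression may recruit some chaperones. This limits completeness and affects ranking, but leaves a useful shortlist.

The list would support saying that about 40 host proteins reproducibly co-purify with tagged MGF360-9L in PK-15 lysate, making them sound candidates for knockdown. It would not establish direct binding or a role in infection, and several hits may belong to one complex. The plan can proceed, prioritising strongly enriched proteins expressed in porcine macrophages and confirming the leading ones by reciprocal immunoprecipitation.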